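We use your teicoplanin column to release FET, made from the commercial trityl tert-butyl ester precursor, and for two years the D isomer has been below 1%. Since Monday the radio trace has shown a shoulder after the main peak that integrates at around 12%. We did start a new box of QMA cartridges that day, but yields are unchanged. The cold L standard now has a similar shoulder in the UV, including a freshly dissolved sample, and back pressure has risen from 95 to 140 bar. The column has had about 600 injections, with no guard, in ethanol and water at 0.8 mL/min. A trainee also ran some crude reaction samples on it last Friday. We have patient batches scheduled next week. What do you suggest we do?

The column inlet is most likely fouled or damaged by Friday's crude samples. A shoulder on fresh cold standard, with higher pressure, points away from racemization or the QMA cartridges. Order a replacement and guard today so you can qualify them before next week.

Meanwhile, check the pressure without the column and replace any blocked inline filter. Flush to waste at 0.2 to 0.3 mL/min with water, then methanol, about 20 column volumes each, reversing the flow if the care sheet permits. Re-equilibrate and inject the L standard and racemate.

Use it for release only if peak shape and resolution pass system suitability, since the shoulder could hide real D isomer. If it persists, retire the column. Document the deviation, review any batches tested since Friday, and keep crude samples on a separate column.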